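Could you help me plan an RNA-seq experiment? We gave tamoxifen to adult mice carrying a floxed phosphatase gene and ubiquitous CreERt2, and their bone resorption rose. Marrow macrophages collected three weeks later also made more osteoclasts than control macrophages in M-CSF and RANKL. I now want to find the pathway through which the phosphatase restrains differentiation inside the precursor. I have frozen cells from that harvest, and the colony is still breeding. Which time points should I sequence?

First establish that there is a pathway inside the precursor to find. Your frozen cells spent three weeks among mutant stroma and hormones, which could have primed them or shifted their proportions. That could explain the entire increase, and sequencing them would risk mistaking this history for the phosphatase's mechanism.

1. Grow fresh macrophages from floxed CreERt2 mice and Cre-negative littermates that have never had tamoxifen.
2. Divide each preparation between vehicle and 300 nM 4-hydroxytamoxifen for 72 hours. Check viability, and confirm protein loss by immunoblot.
3. Add RANKL, including a submaximal dose, and keep some wells in M-CSF alone. Measure TRAP-positive multinucleated cells and resorption.
4. Subtract the treated-minus-vehicle difference in Cre-negative cells from that in Cre-positive cells. Compare the confidence interval with your original increase.

If the increase returns, sequence these cultures before RANKL and during early differentiation. If deletion is efficient and the interval excludes an increase of that size, spend the money on lineage-restricted Cre crosses. Other cells would be the likelier site of action, although a role in earlier progenitors would remain possible.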